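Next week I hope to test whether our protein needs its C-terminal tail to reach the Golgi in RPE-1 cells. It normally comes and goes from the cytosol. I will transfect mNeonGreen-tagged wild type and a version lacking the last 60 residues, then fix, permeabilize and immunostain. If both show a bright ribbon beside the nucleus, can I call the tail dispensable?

Comparing stained ribbons is customary, but a cycling protein can keep a convincing ribbon after losing most of its targeting. Processing can also destroy a real one.

Image both constructs alive at comparable, near-endogenous expression, with free mNeonGreen as your baseline. Define the Golgi using a separate marker, remove background, and calculate what fraction of each cell's total fluorescence falls inside it. Since results differ from lab to lab, check any stained images against those fractions. Call the tail dispensable for targeting only if the mutant's live fraction matches wild type's.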